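Materials with the same name can differ by source in ways that decide an experiment. I see this in my reading on fucoidan, a seaweed polysaccharide. Some powders sold as fucoidan contain none that is detectable, yet show plausible carbohydrate spectra, so other substances' properties get filed under its name.

It turns up again with aptamers, short nucleic acids that bind drug targets. One molecule can pass or fail a stability cutoff depending on which human serum is used, because sera vary in the enzymes that degrade it.

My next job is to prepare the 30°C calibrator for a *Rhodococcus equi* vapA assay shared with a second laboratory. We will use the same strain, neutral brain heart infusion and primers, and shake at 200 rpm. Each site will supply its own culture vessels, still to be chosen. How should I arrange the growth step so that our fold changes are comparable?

Anything sourced separately can bring its own hidden offset to each site. Our vessels could differ as the powders and sera do. In fact, some plastic tubes raise vapA transcript roughly 70-fold over glass at 30°C, so one site could badly understate induction. Sharing a catalogue number won't protect us, since lots vary. Nor can I analyse tubes as I would a powder, because the responsible property is unknown.

I will require glass at both sites, starters included, with three independent 3 ml cultures in loosely capped 16 mm tubes. Matched glass cultures at 37°C should read on the order of a hundredfold higher. Anyone wanting plastic must first show that several tubes from that lot agree with glass at 30°C.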